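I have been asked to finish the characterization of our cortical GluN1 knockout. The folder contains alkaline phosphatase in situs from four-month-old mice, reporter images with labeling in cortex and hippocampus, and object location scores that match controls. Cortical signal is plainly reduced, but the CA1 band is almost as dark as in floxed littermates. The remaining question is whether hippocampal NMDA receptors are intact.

That "almost" bothers me, because Cre has been active there. A nonlinear stain over packed cell bodies could stay dark with something like half the neurons deleted, and the rest might carry the task. Evidence for that size is slim, so I need our own count. Reporter counts could overshoot, since labeling takes one recombination and knockout takes two.

I will patch cells across the labeled subfields and layers in several four-month-old mutants and floxed controls. I'll collect spontaneous events near −77 mV, without magnesium, in 15 µM glycine and GABA receptor blockers. Slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5 make a cell positive. Clear, exclusively fast events that NBQX removes make it negative. Essentially every control should be positive, and the twenty largest events in two minutes should rise and decay faster in negatives.

Averaging would hide a mosaic, so I'll give the negative fraction, mouse count and exact binomial interval, allowing for clustering. For now, my draft will say that substantial mosaic loss is possible and untested.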